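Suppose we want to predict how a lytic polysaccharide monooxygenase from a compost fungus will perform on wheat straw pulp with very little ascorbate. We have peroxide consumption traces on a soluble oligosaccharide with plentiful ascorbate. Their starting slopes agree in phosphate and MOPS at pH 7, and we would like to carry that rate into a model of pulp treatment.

Measure reduction, initial rate and lifetime separately in each buffer before transferring that rate. The reason follows from a simple balance.

Let f be the reduced fraction of enzyme and V its turnover rate when fully reduced, so v = fV. If each reduction supports n cleavages, steady state requires k_red[ascorbate](1 − f) = v/n. Rearranging gives

v = V / (1 + V/(n × k_red × [ascorbate])).

With ample ascorbate and n around twenty, the denominator can stay near one even if phosphate cuts k_red tenfold, as it can in some LPMOs. Your slopes would then agree. Scarce ascorbate enlarges the denominator, as does poorly accessible pulp, which lets peroxide reoxidize copper and lowers n. For phosphate this dependence is inferred, so check it by lowering ascorbate and substrate independently. Obtain k_red from anaerobic stopped-flow fluorescence, as the slope of observed rate constant against ascorbate concentration.

Finally, yield is the integral of v times surviving enzyme. Phosphate can hasten inactivation, so follow pulp reactions to completion. If one stalls with peroxide remaining and fresh enzyme restarts it, your model needs an inactivation term.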